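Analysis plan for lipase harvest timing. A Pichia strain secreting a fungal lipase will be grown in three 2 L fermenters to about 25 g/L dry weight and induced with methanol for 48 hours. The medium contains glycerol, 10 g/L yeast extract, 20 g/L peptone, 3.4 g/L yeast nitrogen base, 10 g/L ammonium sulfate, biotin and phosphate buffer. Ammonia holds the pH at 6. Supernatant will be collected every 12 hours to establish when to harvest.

The medium will be used as written. Abrupt, complete proteolysis is a concern when basal salts are diluted to one fifth and the pH base is the only nitrogen source, which calls for about 5 g/L ammonium chloride at the outset. Here, ammonium sulfate already provides about 150 mM ammonium, and peptone and yeast extract add further nitrogen, leaving plenty for this biomass.

We will measure lipase activity and quantify the full-length band on reducing gels, treating each fermenter as one replicate. We will select the earliest time at which intact product levels off or peaks.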